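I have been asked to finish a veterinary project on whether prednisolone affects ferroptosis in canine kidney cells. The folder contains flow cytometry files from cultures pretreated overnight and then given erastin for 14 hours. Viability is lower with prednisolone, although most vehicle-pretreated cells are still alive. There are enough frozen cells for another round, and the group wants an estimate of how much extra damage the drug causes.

Before estimating a size, I need to know whether the sign holds. With most controls alive, these files cover only the beginning of death. In human tubular cells, dexamethasone can sensitize early yet protect later, apparently because ferritin induction and reduced labile iron come to outweigh glutathione loss. That rests on a single line, so dog cells and prednisolone need their own test.

I'll leave pretreatment unchanged and collect wells every four hours from first death through extensive control death. At each harvest, within each replicate, I'll divide the annexin V/7-AAD double-negative fraction with prednisolone plus erastin by that with vehicle plus erastin. A simple head start would leave this ratio below 1 or bring it back to 1. Reversal requires it to climb convincingly above 1, with a treatment-by-time interaction.

I also need early and late glutathione, ferritin heavy chain and labile iron, with prednisolone-only controls. Ferritin alone won't settle anything, since it can rise while cells are still sensitized. If protection emerges, I'll confirm it by LDH release and see whether restoring iron removes it.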